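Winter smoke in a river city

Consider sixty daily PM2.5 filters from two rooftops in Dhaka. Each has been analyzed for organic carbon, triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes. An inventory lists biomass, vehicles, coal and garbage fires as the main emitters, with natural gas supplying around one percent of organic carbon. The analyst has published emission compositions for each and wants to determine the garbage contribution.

A quick chemical mass balance using only the four main emitters could put garbage about half again too high, with similar fit statistics and less unexplained carbon. Gas particles can be so PAH-rich that replacing them takes far more garbage carbon. Triphenylbenzene, one weighted species among many, cannot prevent the transfer.

Fit all five sources, although gas has no unique tracer. Then remove gas alone to measure the shift, whose size is not well established. Watch for overpredicted triphenylbenzene, and report the five-source result as the base estimate.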